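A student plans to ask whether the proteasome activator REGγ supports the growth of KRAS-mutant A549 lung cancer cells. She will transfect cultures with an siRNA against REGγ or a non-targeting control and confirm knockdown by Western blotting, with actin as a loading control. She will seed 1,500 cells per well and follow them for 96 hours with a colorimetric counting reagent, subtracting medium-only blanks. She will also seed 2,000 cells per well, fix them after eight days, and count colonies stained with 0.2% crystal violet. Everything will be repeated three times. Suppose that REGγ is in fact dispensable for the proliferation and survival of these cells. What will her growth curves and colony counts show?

If REGγ is dispensable, removing it should leave growth unchanged, so the knockdown and control cultures should behave alike.

Transfection can itself slow cells, which might seem able to mimic a requirement for REGγ. However, the non-targeting control receives the same reagent and RNA load, so that burden falls on both groups and opens no gap between them. A false difference would need this particular siRNA sequence to silence something else that the cells depend on. That does happen, and a growth defect would need confirming with a second siRNA or a rescue, but nothing given here makes it the outcome to predict.

The simple expectation stands. The blot should show much less REGγ with actin unchanged, while the blank-corrected growth curves rise together over 96 hours and overlap within experimental scatter. After eight days, both groups should have similar numbers of crystal violet-stained colonies of similar size, giving a knockdown-to-control ratio near one and no consistent difference across the three repeats.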